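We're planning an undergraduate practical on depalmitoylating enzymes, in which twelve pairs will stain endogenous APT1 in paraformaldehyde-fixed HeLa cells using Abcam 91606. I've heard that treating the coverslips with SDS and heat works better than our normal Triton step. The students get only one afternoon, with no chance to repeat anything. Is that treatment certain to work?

It is a good bet with your cells and antibody, but it isn't certain, because labs don't all see the same thing. The treatment reveals mainly mitochondrial staining that disappears on APT1 knockdown, while practical experience suggests that Triton will miss the protein.

Hold a rehearsal with control and knockdown cells. Fix for 20 minutes in 3% paraformaldehyde at 37°C and quench for 10 minutes in 50 mM ammonium chloride, washing after each. Put one set through your Triton step. Soak the other for half an hour in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, then heat it, still immersed, for 5 minutes at 95°C. Wash, block overnight in 0.5% BSA, and stain with your antibody at 1:500 plus mouse anti-TOM20.

Keep Triton if it gives signal that knockdown abolishes, and teach retrieval if nothing else does. Tell the students that the Golgi and plasma membrane pattern in APT1-mCitrine pictures is caused by the tag. Prepare their coverslips the day before, so that class starts at the primary antibody.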